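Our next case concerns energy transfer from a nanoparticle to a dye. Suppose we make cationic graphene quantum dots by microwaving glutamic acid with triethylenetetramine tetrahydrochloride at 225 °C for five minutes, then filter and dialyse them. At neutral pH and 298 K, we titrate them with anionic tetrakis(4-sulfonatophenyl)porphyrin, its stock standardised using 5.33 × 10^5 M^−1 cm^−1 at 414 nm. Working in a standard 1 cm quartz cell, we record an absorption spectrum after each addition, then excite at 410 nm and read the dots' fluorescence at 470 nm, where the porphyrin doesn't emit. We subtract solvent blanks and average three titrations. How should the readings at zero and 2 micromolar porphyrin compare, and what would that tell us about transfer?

Let's ask what the porphyrin does besides accepting energy. It absorbs strongly almost exactly where we excite. At 2 micromolar in a 1 cm cell, its absorbance at 414 nm is 5.33 × 10^5 times 2 × 10^−6, or 1.07. At 410 nm we can estimate roughly 0.8 to 0.9. Our ordinary cuvette now matters, because a right-angle fluorometer views its centre, after the beam has crossed half a centimetre of solution. The fraction arriving is about 10^(−A/2), or 35 to 40%. Reabsorption at 470 nm should be small, but the excitation loss is large, and neither solvent subtraction nor averaging removes it.

Next we take the charges. The dots' ammonium groups attract the sulfonates, bringing the pair close enough for transfer, but also allowing ground-state complexes that could quench by electron transfer or aggregation. Binding may shift and weaken the Soret band, so we need the measured absorbances to size the screening properly. Leftover amine and chloride should matter little after dialysis, and dilution is minor if our additions are small.

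So we expect the 2 micromolar reading to be roughly 40% of the starting value even with no transfer at all, somewhat higher if binding moves the Soret band away, and lower if true quenching is added. That drop alone tells us nothing definite about transfer. We should multiply each reading by 10^((A410 + A470)/2), using the spectra already recorded. Since that correction is approximate near an absorbance of one, we should also use a short-path cell or excite where the dots absorb and the porphyrin absorbs weakly, perhaps near 350 nm. Any remaining loss is real quenching. To assign it to energy transfer, we would look for a shortened dot lifetime and, more tellingly, porphyrin emission near 645 nm beyond what direct excitation of the bound dye produces.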